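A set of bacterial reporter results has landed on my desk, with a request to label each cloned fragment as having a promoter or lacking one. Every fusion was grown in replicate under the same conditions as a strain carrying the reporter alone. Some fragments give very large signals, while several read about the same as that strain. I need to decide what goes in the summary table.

The large signals are positives, but I must mark the low ones unresolved. An insert can reduce background while its weak promoter adds signal back, leaving a perfect match to the reporter alone. Replication cannot separate those effects.

Each doubtful fragment needs its own control, identical except for point mutations disabling every candidate −10 element facing the reporter. I will assay each pair together and subtract the mutant mean from the intact mean. If the mutations reproducibly lower expression, that fragment is active, even if it never exceeds the empty reporter.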